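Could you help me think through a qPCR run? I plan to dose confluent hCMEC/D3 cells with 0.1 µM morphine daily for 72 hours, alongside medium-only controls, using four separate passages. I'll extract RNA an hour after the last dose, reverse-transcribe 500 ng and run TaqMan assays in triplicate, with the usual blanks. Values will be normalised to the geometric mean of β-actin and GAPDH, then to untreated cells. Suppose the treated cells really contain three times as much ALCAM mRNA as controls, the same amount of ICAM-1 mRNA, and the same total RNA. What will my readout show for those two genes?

I start with what relative qPCR assumes. It works best on uniform cell populations that yield clean, intact RNA, with reference transcripts making up a steady share of that RNA. Confluent hCMEC/D3 cultures fit that description well. Both arms are the same line at the same density, and equal total RNA means that taking 500 ng samples equivalent amounts of cellular material.

Could morphine move the references? β-actin responds to cytoskeletal remodelling and GAPDH to metabolic stress, so I can't treat either as fixed by definition. To erase the ALCAM increase, though, their geometric mean would have to triple, which means both tripling or one rising ninefold. Even a 30% rise in one would shift the mean by only about 14%, giving roughly 2.6 for ALCAM and 0.9 for ICAM-1. I see no reason to expect a large, coordinated change from a low, non-toxic morphine dose in confluent cells. With equal RNA input, the raw reference Ct values will also reveal any substantial shift.

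I also wonder about amplification efficiency, since the calculation assumes doubling each cycle. At 90% efficiency, a true threefold difference would read as about 3.3, which leaves the interpretation intact.

So I expect ALCAM to read about threefold above untreated cells, with a ΔΔCt near −1.6, and ICAM-1 to read about 1.0, with a ΔΔCt near zero. The planned normalisation should recover the real pattern.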